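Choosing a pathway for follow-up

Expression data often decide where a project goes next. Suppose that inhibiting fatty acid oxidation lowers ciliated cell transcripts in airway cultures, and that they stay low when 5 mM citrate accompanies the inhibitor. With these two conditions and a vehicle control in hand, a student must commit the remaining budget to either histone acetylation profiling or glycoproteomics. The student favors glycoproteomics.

Both pathways remain candidates. Even neutralized citrate can suppress differentiation, possibly by feedback on fat oxidation, so rescue may fail although acetyl-CoA is restored. Before funding either assay, score differentiation with citrate alone. If it suffers, seek a tolerated dose and repeat the rescue.

Independently, block cytosolic acetyl-CoA production at SLC25A1 or ATP citrate lyase. Ciliation loss in healthy cells favors pursuing acetylation. Laboratories report conflicting outcomes, so check locally: unchanged ciliation should redirect the budget only once depletion is demonstrated and knockdown or BMS-303141 has been tried.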